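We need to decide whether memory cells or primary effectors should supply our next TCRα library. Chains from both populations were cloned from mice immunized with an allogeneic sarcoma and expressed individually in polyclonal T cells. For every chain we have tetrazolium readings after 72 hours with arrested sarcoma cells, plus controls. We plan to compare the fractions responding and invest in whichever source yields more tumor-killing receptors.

Start with how a hit arises. Let k be the fraction of a source's chains that confer killing, and d the probability that such a chain also drives detectable proliferation against sarcoma. Ignoring false positives, the hit rate is k × d. Your comparison therefore measures:

observed ratio = (k_memory / k_effector) × (d_memory / d_effector).

Killing does not require measurable proliferation, so d can be around one half, and it need not match between sources. The ranking could reflect detection alone.

To raise d, also screen every chain against mitomycin-treated splenocytes bearing the sarcoma's MHC haplotype, with responder-strain splenocytes as background. Accept a pass against either stimulator, since demanding both can only lower d.

Splenocytes may present antigens the sarcoma lacks, so incubate candidates with untreated fluorescent sarcoma at 2:1 for 24 hours, add propidium iodide, and calculate dead targets over total targets. Count chains that significantly outkill control T cells and spare a syngeneic tumor. Compare sources by confirmed killers per chain screened.

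The value of d is poorly established, so check double negatives from both sources for killing.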